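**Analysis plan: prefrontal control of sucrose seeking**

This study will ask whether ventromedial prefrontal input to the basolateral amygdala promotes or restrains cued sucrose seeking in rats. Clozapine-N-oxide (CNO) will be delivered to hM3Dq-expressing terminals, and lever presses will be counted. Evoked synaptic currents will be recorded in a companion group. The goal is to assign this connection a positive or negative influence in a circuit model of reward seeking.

**Order of analysis.** Recordings will be analyzed before the behavioral cohort is committed. Terminal hM3Dq can lower evoked transmission in this projection by approximately one third in slices, so coding CNO as activation by default could reverse the sign in the model. Because outcomes differ among laboratories, we will establish the direction in our preparation.

**Eligible recordings.** Rats will express channelrhodopsin with or without hM3Dq for about six weeks. Slices will exclude the source cell bodies. Principal neurons will be held at −70 mV in picrotoxin, with submaximal responses set near 100 pA. Light pulses will be paired at 50 ms and repeated every 30 seconds. Five stable baseline minutes will precede 10 μM CNO. The groups will be interleaved with identical timing.

**Primary measure.** For each cell, we will average the first response over the final five minutes and calculate 100 × (CNO − baseline)/baseline. The deciding comparison is between expression groups, and activation requires an increase found only with hM3Dq. A shift in controls will prompt vehicle-only recordings to distinguish rundown from receptor-independent drug action.

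**Secondary measure.** We will divide the second response by the first. A higher ratio accompanying a smaller first response will be reported as suggestive of lower glutamate release.

**Behavior.** Lever pressing and locomotion will each be tested for an interaction between receptor expression and CNO versus vehicle. The known suppression applies to slices from alcohol-naive male Sprague Dawley rats, optically stimulated at about 25°C in 2 mM calcium, so either direction will require checking in vivo before the model relies on it.

**Decision rule.** Unchanged or reduced transmission will lead us to try optogenetic terminal stimulation, keeping activation of retrogradely targeted cell bodies in reserve. Either will need its own validation, including attention to collateral recruitment. We will assign the connection a sign only from a manipulation shown to increase its transmission.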